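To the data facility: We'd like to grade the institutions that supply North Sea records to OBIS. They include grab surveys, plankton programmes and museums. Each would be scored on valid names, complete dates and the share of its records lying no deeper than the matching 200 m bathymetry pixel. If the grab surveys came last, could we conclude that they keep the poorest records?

One of your scores has a boundary that some contributors work right against and others rarely approach. Such a test can penalise closeness to the boundary, because a slight error matters only there.

Grabs are taken on the seabed, so a small discrepancy in position, depth or grid can probably fail a whole station's species list. A surface net with the same error passes. You could end up calling careful surveyors careless.

In shelf-dominated compilations, the pixel rule can reject about half of the records with a depth, leaving survivors that are only about 5% benthic. A coarse contour check may reject just 0.3%. Other groups' experience is mixed, so let us measure both on a random sample of your download.

We would report two separate columns. One would count records reported below 500 m but located on the shallow side of that contour. The other would count records exceeding their pixel's depth by more than their reported accuracy, listed by source and station. Leave that second column out of the grades, and query suppliers whose offsets are large or constant.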